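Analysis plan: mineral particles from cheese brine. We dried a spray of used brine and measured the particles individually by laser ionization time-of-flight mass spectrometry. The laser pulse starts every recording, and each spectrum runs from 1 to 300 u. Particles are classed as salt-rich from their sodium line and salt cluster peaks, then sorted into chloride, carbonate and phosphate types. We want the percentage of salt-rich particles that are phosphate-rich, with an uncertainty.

Divide the number of phosphate-rich spectra, k, by the full number of salt-rich spectra, N. Report p = k/N with standard error √[p(1−p)/N], or give an exact binomial interval if k is small.

This denominator would need more thought if an arriving ion could start the recording. That happens in Cassini's Cosmic Dust Analyzer, where a spectrum triggered by Na⁺ lacks the sodium line. Chloride and carbonate grains can still be recognized from their clusters, but phosphate grains apparently fall out of the salt-rich class. Subtypes in those data should be compared only among impact-triggered spectra, or the phosphate share will probably be nearly threefold too low.

In our measurements, the laser pulse starts the recording before any ion arrives, and every spectrum covers Na⁺ at 23 u. No particle type can lose its defining line through triggering. We will therefore keep all salt-rich spectra and apply no correction. Ratios between types, such as carbonate to phosphate, will come directly from the same counts.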